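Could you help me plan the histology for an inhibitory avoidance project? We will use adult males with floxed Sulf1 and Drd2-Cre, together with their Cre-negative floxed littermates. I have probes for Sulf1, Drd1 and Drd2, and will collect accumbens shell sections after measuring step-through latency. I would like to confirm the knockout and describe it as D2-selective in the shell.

The cross that needs special caution with this allele uses GENSAT Drd1-Cre (MGI 4358480). There, Sulf1 signal in the adult male shell falls below threshold in most neurons of both types. Your driver is Drd2-Cre, which gives the expected selective loss in this tissue, with D1 cells scoring positive as often as they do in controls. Routine validation is appropriate.

1. Confirm each animal's genotype for Cre and the floxed allele, and have a colleague code the animals so that testing and scoring are blind.

2. Train and test both genotypes in interleaved order, with the same shock setting, retention interval and latency cutoff.

3. Collect shell sections at matched levels from at least three mice per genotype. Hybridize them in one batch with your three probes, making sure that the Sulf1 probe covers the deleted exons.

4. Include your usual positive and negative assay controls, and fix the threshold before decoding. Expect some background dots, particularly if the probe extends into retained exons.

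5. Classify neurons by their Drd1 and Drd2 signal, setting aside the few that express both.

6. Record Sulf1 dots per cell and the fraction of positive cells. Summarize each cell type within each mouse, and compare genotypes with the mouse as the unit. You should see a clear fall in D2 cells and a D1 positive fraction similar to that of littermates.

7. Compare avoidance latencies between genotypes, using an analysis that allows for animals reaching the cutoff. The driver also acts outside the shell, so keep your anatomical description separate from any claim about where the behavior is controlled.

Nothing in this design calls for cell sorting or a switch to adult-restricted deletion. Once the routine staining confirms the knockout, describe it as D2-selective in the shell and report the behavioral comparison as planned.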